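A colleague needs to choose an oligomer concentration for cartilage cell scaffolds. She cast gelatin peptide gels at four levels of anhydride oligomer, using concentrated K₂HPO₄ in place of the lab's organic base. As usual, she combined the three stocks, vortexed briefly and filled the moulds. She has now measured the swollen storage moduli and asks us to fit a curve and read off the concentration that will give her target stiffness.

Review: Recast the series before fitting anything. Concentrated phosphate produces a precipitate in peptide solution, and her oligomer was already reacting before that could dissolve. Such gels set unevenly and are too soft, so the curve could lead her to use more oligomer than she needs.

For each gel, she should add 50 µL of 0.87 M K₂HPO₄ to 200 µL of 37.5% (w/v) peptide. The essential change is to mix these two alone, thoroughly, for 30 s or more, until the liquid is entirely clear. She can then add 250 µL of the appropriate oligomer solution in DMF, vortex for 5 s and cast at once, allowing about triple the organic-base gelation time.

Using less phosphate to prevent cloudiness would leave fewer amines reactive, while holding it until the end would put the precipitate into a reacting mixture.

The benefit of premixing has not been established across oligomer levels, so she should include organic-base controls at each one, comparing swollen modulus, water content and salt-corrected dry mass after washing. She can then choose her concentration from the new curve.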